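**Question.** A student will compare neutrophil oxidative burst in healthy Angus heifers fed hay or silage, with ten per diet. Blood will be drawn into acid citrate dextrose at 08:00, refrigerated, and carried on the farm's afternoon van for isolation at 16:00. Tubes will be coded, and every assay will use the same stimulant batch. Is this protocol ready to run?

**Model answer.** The protocol holds living material for hours before measuring it. Internal breakdown continues in such intervals, so the intact form is underestimated. Thawed, unfixed brain similarly digests itself during warm Golgi-Cox staining, leaving fewer neurons visible. Here neutrophils will be entering apoptosis for eight hours, and the depressed burst could be mistaken for the heifers' normal capacity.

Although cold helps the brain tissue, neither cold nor this anticoagulant preserves bovine neutrophils all day. Many preparations miss 80% viability by six hours. The student should replace the van with a courier so that isolation begins by 11:00, three hours after the first bleed. She should also alternate diets in the bleeding order, record each delay, and check viability with annexin V and propidium iodide.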